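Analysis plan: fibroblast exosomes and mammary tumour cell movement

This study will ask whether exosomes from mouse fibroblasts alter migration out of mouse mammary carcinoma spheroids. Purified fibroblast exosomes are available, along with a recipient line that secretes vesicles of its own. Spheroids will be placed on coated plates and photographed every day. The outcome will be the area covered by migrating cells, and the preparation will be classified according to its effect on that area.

Classification will not rest on a null result in untreated recipients. Exosomes from a sibling clone produce no detectable migration change in untreated diffuse midline glioma spheroids, but partly reverse the slowing caused by GW4869, an inhibitor of exosome release. Because this rescue is not established for mammary tumours or unrelated donors, we will test whether it applies here.

We will first select a GW4869 concentration that reduces vesicle release and leaves the carcinoma cells viable. Four arms will run concurrently: DMSO with mock isolate, DMSO with exosomes, GW4869 with mock isolate, and GW4869 with exosomes. Mock isolate will come from medium never exposed to cells. The inhibitor will remain present throughout.

Each migrated area will be divided by its spheroid's starting area. We will estimate the exosome-minus-mock gain separately in vehicle and drug, then compare those gains. A clear response in vehicle will suffice to show activity. A clearly larger gain under GW4869 will be reported as support for migration in inhibited cells, even if recovery is incomplete. We will assign "no detectable effect" only if neither background shows a response.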